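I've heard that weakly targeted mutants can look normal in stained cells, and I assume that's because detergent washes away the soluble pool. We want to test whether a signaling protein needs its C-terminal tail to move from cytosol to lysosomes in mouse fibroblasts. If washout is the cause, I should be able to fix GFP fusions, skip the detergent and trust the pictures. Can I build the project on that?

Washout is a possible explanation, but it isn't established. Fixation might trap briefly bound protein, or staining and imaging settings might be responsible, so omitting detergent may not solve the problem. Fixation can also erase real targeting.

The deceptively normal pattern is known for a GBF1 truncation in HeLa cells permeabilized with Triton. At lysosomes, methanol or detergent can largely remove STAT3's localization. Experience differs from lab to lab, so your fibroblasts need their own check.

Express the full-length fusion, the tailless fusion and GFP alone at comparable levels, close to that of the native protein. Include an independent lysosome marker that withstands processing. Image live at 37°C, after fixation and after permeabilization, without changing settings. At each stage, subtract background and calculate 100 × summed lysosomal GFP / summed cellular GFP, using 20–30 cells per construct across separate transfections.

Your detergent-free protocol is adequate for these constructs if fixation leaves their shares unchanged. Build the project on the live measurement, and let that decide whether the tail is needed.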